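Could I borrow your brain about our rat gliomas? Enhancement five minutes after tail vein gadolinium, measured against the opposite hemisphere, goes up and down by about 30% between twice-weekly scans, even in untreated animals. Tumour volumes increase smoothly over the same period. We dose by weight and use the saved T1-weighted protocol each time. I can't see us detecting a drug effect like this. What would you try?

I'd start with the injection. Partly missed tail vein doses are common, get likelier as veins are reused, and would change enhancement while leaving tumour volume looking sensible. The opposite hemisphere can't correct for this, because normal brain barely enhances.

You can check with your existing images. Measure temporalis muscle or nasal mucosa against normal brain at each visit. If it rises and falls with the tumour, delivery is the likely culprit. Use a 24 or 26 gauge catheter in a warmed tail, confirm flashback and an easy flush, and inject with the rat already in the magnet. Give your usual dose, typically 0.1 to 0.2 mmol/kg, at a fixed rate, with enough saline to clear the line. Dead space can rival the whole dose, so diluting the agent helps. Alternate veins and start distally.

Next I'd look at timing and physiology. Five minutes may be on the rising part of the curve, and temperature and anaesthetic depth alter tumour perfusion. Run repeated short T1 scans from before injection to about 15 minutes in a few rats, then choose a window on the plateau. Hold body temperature at 37 °C, with the same carrier gas and a similar breathing rate each time.

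The third candidate is coil position, particularly with a surface coil. The giveaway is a tumour-to-brain ratio that also wanders before contrast. Acquire pre- and post-contrast images without moving the animal or changing the gain, and calculate percentage enhancement. Saved protocols often still rerun automatic adjustments.

Then scan three or four rats on consecutive days to see what you have gained. If variation remains above roughly 10 to 15%, use pre- and post-contrast T1 maps and divide the tumour's change in R1 by that in muscle, which largely cancels dose differences. For the drug study, set a rule for excluding failed injections beforehand, and keep volume as an endpoint, since it already behaves well.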